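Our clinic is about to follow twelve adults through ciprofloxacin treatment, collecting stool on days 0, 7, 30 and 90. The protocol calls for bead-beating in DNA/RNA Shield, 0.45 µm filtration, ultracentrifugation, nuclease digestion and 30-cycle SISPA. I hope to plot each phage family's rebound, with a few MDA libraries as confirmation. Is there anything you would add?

I would add qPCR, because MDA can't confirm those curves. Both amplifications can produce close to 90% Microviridae reads from this preparation, without showing that the share is real. Your figure could differ, as it does between labs, and few donors underlie it.

Save unamplified extract from every visit. For several samples, determine the copy ratio of a resident Microviridae phage to a dsDNA phage before and after each amplification, averaging several short targets per genome. If the ratio climbs, plot the rebound from the saved extracts.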